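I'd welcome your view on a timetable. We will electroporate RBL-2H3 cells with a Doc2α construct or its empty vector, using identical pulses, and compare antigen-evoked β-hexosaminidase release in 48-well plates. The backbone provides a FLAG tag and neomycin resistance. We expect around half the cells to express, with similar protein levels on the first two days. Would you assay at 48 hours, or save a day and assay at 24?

The usual concern is that the pulse disturbs secretion, but your control receives the same pulse, so the comparison allows for it.

I would look instead at the gap between the cells you change and the cells you measure. When a manipulation leaves part of its target untouched, that part goes on functioning and softens the result. One mouse line used to delete genes in two hindbrain segments skips the back of the second, and the neurons spared there make the mutation seem less serious than it is.

Your spared population is the untransfected half of each well, which empties its granules into the same supernatant. A 30% rise in expressing cells would read as about 15%, and you might put it down to noise. Waiting will not by itself fix that.

Choose 48 hours, and use the second day for selection. People associate G418 with a week or more of making stable lines, but in electroporated RBL-2H3 cells, 24 hours can take the positive fraction to almost nine in ten. That can expose effects that are otherwise barely visible.

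Prepare at least twice as many cells, and leave them without drug for the first day. From 24 to 48 hours, keep both groups in 0.6 mg/ml G418. Then rinse off the dead cells, replate equal viable numbers and sensitize with IgE, including unstimulated wells for each construct.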